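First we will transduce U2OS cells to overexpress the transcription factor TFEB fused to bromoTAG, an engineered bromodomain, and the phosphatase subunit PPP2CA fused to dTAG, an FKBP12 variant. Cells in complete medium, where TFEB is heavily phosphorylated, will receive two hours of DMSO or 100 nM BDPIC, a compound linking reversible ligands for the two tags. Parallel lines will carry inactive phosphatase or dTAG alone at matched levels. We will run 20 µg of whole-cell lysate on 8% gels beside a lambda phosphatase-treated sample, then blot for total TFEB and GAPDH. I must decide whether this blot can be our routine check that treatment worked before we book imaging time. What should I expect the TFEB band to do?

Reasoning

TFEB in fed cells carries phosphates on many serines, including those targeted by mTORC1, and it migrates more slowly in SDS gels than its dephosphorylated form. PP2A can remove these phosphates, so holding its catalytic subunit beside TFEB should move the band downward.

Could the compound instead push it upward by joining the two fusion proteins? Both ligands bind reversibly and need folded pockets. Heating in SDS unfolds those pockets and releases the partners, so treated and DMSO lanes will contain the same TFEB polypeptide, with no linked species to confuse the reading.

The tag might make the shift harder to resolve. It adds roughly 15 kDa to a protein that runs around 65 to 70 kDa, which still leaves the fusion in a range that an 8% gel separates well. Losing one phosphate might be invisible, but heavily phosphorylated TFEB has many to lose. The lambda lane will show the full available shift on that very gel. Because lambda works in a lysate without competing kinases, whereas recruited PPP2CA works against active mTORC1, the treated band may stop short of it and still indicate success.

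I also consider whether the band could move without the recruited enzyme doing the work. Compound stress could lower mTORC1 activity, or a bulky partner could obstruct kinase access. Those effects should also appear with inactive phosphatase or dTAG alone at matched levels. Any dephosphorylation from PPP2CA overexpression itself will already be present in the same line's DMSO lane, so the planned comparisons separate these explanations.

I expect BDPIC to turn a broad, slower TFEB band into a faster, probably tighter one, approaching the lambda-treated position, with little change in either control line. I am fairly confident of a visible downward shift, though less certain that it will be complete. The blot is a suitable routine check before booking imaging time, and I would use it as planned.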